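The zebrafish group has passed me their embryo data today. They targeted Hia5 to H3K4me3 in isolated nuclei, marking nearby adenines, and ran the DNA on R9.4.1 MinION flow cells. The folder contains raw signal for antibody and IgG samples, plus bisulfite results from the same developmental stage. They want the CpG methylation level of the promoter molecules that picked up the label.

What matters is that the CpGs they want sit among methylated adenines. One pass through Megalodon's all-context model would be convenient, but neighbouring 6mA changes the current enough to spoil much of its CpG discrimination. That is a matter of DNA in the pore, so I expect it in fish too.

I will give the CpGs to Nanopolish, whose hidden Markov model copes despite having no model of 6mA. After high-accuracy Guppy basecalling and minimap2, I will index and call methylation. Log-likelihood ratios from 1.5 upwards mean methylated, those from −1.5 downwards mean unmethylated, and I will drop the remainder.

The label needs its own pass, using nanoHiMe on roughly 50-bp windows. I will try a cutoff of 32, adjust it for sensitivity and enrichment over IgG within peaks, and pair the outputs by read and position.

The evidence is slim, and I cannot vouch for it in zebrafish. I will therefore check correlation and signed differences against bisulfite at labelled promoters separately from everywhere else.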